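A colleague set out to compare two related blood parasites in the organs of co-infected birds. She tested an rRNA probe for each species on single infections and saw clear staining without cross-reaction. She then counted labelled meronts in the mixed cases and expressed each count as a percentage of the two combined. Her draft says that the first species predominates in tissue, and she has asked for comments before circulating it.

These percentages could name the wrong species as predominant. They always total 100, however many meronts went unstained, so a parasite that is poorly detected looks rare. Her controls show that the probes bind and discriminate, which leaves their sensitivity in the mixed cases unknown.

She should recut every block, placing a genus-probe section between the two species-probe sections. Checking a few blocks will not do, because the loss can affect one specimen and spare the next. In matching regions she should measure the species densities, A and B, and the genus density, G, using extra genus sections to estimate sampling variation.

Her percentages can stand wherever A + B agrees with G. A clear excess calls for checking cross-hybridization or weak genus staining. A deficit should appear in the draft as an unassigned fraction, 1 − (A + B)/G, with the first species' share given as A/G to 1 − B/G. Predominance requires a lower limit clearly above half.

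These limits rest on reasoning and have not been validated. They assume that only two species are present and that the genus probe detects both equally.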